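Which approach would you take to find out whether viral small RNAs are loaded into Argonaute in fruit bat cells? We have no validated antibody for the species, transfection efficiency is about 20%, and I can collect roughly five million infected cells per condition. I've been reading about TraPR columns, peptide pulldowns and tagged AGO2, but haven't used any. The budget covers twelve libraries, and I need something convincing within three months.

I'd use TraPR. It needs no antibody or transfection, and five million cells should be ample. Sequence total and TraPR small RNA from three infected and three mock cultures, splitting each lysate, to make twelve libraries.

First, spend two weeks confirming by RT-qPCR that miRNAs are retained and rRNA fragments depleted. Use native lysate, since TRIzol destroys the complexes, and treat it as infectious. Randomised adapters will reduce ligation bias. Look for viral reads of 21–23 nt retained comparably to miRNAs, with two-nucleotide duplex overhangs supporting Dicer processing.

A TNRC6B-derived T6B peptide pulldown is the best fallback or independent confirmation, read by qPCR against a nonbinding peptide control. Tagged AGO2 is worthwhile only if you need AGO2 specificity and have time to make a stable line.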